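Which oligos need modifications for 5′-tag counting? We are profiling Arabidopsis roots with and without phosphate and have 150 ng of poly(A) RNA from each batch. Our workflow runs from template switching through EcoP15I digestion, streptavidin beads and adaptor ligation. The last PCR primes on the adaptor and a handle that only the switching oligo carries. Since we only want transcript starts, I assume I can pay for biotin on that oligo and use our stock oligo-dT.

Your assumption considers what sticks to the beads, but what matters is what reaches the sequencer. Buy a new oligo-dT primer with 5′ biotin-TEG, and give the switching oligo the same group.

There are two contaminants to weigh. With a biotinylated primer, fragments from the poly(A) end stick to streptavidin. They have no switching-oligo handle, however, so your last PCR should leave them far behind. With your stock primer, you risk byproducts containing primer sequence that persist into the finished library. Biotin-TEG reduces this second, more troublesome class.

The reason has not been established. The enzyme may switch templates after copying the primer's unblocked end, creating an artifact with everything needed for capture and amplification, and a bulky group may get in its way.

Keep the modification on both primers during the roughly three cycles that make double-stranded cDNA, and keep the handle exclusive to the switching oligo. There is no reliable figure for the gain, so check a small run for primer-containing reads, searching both orientations before you filter anything.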